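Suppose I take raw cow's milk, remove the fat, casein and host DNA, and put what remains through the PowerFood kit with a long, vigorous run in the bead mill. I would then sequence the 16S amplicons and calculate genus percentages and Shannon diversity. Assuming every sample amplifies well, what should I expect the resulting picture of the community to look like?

I should expect less Staphylococcus and Streptococcus, proportionally, and a lower Shannon index than the same milk would give after enzymes, heating and somewhat shorter beating. Good amplification would tell me nothing about this, because the kit gives about as much amplicon either way.

Since percentages are what I want, my starting point should be the complete treatment. That means half an hour with mutanolysin and lysozyme at 37 °C, half an hour with proteinase K at 55 °C, ten minutes at 70 °C, then beads and the column.

Labs don't all get the same result, so I need my own comparison. I'll split some milk, run three extractions with enzymes and three without, change nothing else, and look for a gap larger than the replicate scatter. Higher diversity wouldn't establish accuracy, so I'll do likewise with a known mixture of intact staphylococci, streptococci, Gram-negatives and Corynebacterium.

Nor should I assume that maximum milling is best. I'll beat the digested mixture both gently and hard, take the more faithful setting, and keep the enzymes unless they prove unhelpful.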